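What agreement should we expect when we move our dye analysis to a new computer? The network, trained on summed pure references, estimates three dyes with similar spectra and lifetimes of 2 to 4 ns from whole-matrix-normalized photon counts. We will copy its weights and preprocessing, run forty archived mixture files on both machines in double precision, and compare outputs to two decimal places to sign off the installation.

Most people would fear rounding differences, but double precision puts those far below your threshold. What catches my eye is that you are comparing two analyses with every assumption in common. Such pairs repeat each other's mistakes, which matters whenever agreement is taken as proof of accuracy.

There may well be a mistake to repeat. Your network probably relies on slight spectral differences that real mixtures don't preserve, so its fractions could be biased. Accuracy is the reason for scaling each channel's decay to one height and removing dim channels.

But you are asking only whether the installation reproduces the calculation, and any bias will be identical on both machines. Expect all forty files to match. Leave the normalization unchanged for this comparison, sign off if they do, and trace any mismatch to the copied files or software settings.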